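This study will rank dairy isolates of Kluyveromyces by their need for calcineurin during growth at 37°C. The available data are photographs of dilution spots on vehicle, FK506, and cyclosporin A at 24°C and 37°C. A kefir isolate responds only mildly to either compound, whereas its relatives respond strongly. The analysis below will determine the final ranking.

Dependence will be scored from untreated deletion mutants against their untreated parents, using two independent catalytic subunit deletions per isolate, ideally complemented at the native locus. We expect the kefir isolate to suffer more from deletion than from treatment. Despite using different binding proteins and working in relatives, both drugs may inhibit its calcineurin incompletely.

Fivefold spot series will be read at 48 hours, with n lost spots scored as roughly a 5^n-fold reduction after allowing for defects at 24°C. A mutant growing worse than its treated parent will suggest incomplete inhibition. Returning warm plates to 24°C for 48 hours will separate arrest from death.

No isolate will be classed as less dependent before triplicate shaken cultures have been followed at both temperatures for up to 96 hours. Residual mutant growth on agar can disappear in liquid, so both rankings will be reported.

Drug effects will count as probable lower bounds unless treated mutants reveal substantial off-target toxicity. Evidence is too sparse to justify any correction factor.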